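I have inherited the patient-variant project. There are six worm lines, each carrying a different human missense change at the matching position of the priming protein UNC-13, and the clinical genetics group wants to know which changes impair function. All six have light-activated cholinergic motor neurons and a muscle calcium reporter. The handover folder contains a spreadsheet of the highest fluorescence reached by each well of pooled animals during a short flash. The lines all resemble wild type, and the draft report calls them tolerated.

I cannot sign that report yet. Even a severe priming defect can leave the calcium maximum intact, probably because the muscle compensates by becoming more excitable. Nor should I expect compensation to give itself away through oversized peaks. What I need to see is whether the response lasts.

I will repeat the recordings with a baseline and two full minutes of stimulation, using about 1,000 animals per well and three independent replicates. Wild type, a known priming mutant and retinal-free animals will go alongside.

After removing the blue-light offset, I will compute N(t) = ΔF(t)/ΔF(peak) for every well. A damaging variant should drop below wild type from roughly 20–25 seconds onward. My score will be mean N(t) late in the recording, starting with 90–120 seconds. Since that score is untested, I will settle the window on pilot controls and verify it on fresh ones before examining variants.

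I will keep the amplitudes too, as some defects alter only size. Any variant that fades early goes for electrophysiology, because a trace cannot establish mechanism.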